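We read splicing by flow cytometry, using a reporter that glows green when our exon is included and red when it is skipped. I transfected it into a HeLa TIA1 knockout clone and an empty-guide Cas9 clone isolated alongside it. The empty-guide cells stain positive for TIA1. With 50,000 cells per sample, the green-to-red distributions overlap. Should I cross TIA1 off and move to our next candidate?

Keep it on the list until you have compared your control with the HeLa stock it came from. Positive staining shows that TIA1 is present, but a clone that survived Cas9 selection may retain only a small share of the original amount. If your exon needs more than that, both samples behave as knockouts, however many cells you count.

Start by thawing the original stock. Run its lysate at full, half, quarter and eighth strength on one western with the knockout and every control clone you have. Normalize to total protein and estimate each clone's percentage of parental TIA1. Nobody knows how common low controls are, so let this blot decide.

Next, repeat the cytometry with parental cells and a control that matches them. Confirm included/(included + skipped) by RT-PCR, along with several established TIA1 targets.

Finally, titrate TIA1 into the knockout with the reporter, reaching the parental amount. A shift only at higher doses would point to an inadequate control. If the reporter stays flat while known targets respond, and acute depletion agrees, move on.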